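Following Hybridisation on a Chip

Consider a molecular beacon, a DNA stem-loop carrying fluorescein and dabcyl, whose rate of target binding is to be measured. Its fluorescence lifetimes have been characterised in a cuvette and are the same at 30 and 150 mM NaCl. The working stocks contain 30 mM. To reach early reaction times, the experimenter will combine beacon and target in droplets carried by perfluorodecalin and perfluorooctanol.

Prepare all aqueous streams with 150 mM NaCl. Salt independence in a cuvette does not justify keeping the working buffer, because in these droplets low salt can itself distort a stem-loop's decay, apparently through the interface. Raising the salt removes the distortion. Before measuring rates, compare lifetimes and amplitudes between droplets and cuvette for both free and target-bound beacon. If they differ, increase the salt in both formats until they agree. The recommended concentration derives from a single system, so this comparison has the final word.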